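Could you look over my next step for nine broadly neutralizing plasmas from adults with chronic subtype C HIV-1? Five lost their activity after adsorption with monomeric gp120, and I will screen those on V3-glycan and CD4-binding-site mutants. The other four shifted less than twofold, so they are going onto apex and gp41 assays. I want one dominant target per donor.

Put all nine on the V3-glycan mutants. Weak gp120 depletion leaves the N332 supersite in play, since up to about half of broad plasmas that rely on it can behave that way. Compare parental pseudoviruses with both single and double glycan knockouts, as adjacent glycans can compensate for one another. If ID50 falls consistently in more than three backgrounds, ideally across subtypes, call the plasma N332-dependent even when adsorption failed. Not every lab sees this mismatch, so check how well the two assays agree for each of your donors.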